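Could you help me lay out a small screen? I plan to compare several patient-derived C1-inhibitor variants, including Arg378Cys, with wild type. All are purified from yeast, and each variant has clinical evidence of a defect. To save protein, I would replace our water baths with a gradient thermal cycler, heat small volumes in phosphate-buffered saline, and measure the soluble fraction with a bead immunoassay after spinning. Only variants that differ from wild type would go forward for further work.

Give each protein a second row containing 30% Ficoll, and change your rule for dropping variants. Yeast-expressed Arg378Cys can match wild type in dilute buffer while being less heat-stable in Ficoll, and changing the heater or reader does not remove that dependence on medium. The other variants may or may not share the effect, particularly if they add no cysteine.

1. Make up each protein at 250 μg/ml in phosphate-buffered saline plus 0.1% polyethylene glycol, once without Ficoll and once with 30%. Put wild type in both media on every plate.

2. Reserve an aliquot of every mixture at 4 °C. Seal the rest and run the gradient for two hours with the lid heated, spanning little loss to nearly complete loss.

3. Cool the samples and try equalising the Ficoll, which slows sedimentation and might affect the beads' signal. For example, add one volume of buffer to Ficoll samples and one volume of 30% Ficoll to buffer samples, bringing all to 15%. Treat the cold aliquots identically.

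4. Transfer to suitable tubes and spin at 10,000 × g for 20 minutes.

5. Assay equally diluted supernatants, and divide each concentration by that of its cold aliquot. Compare variant with wild type within each medium, using replicates.

6. Check any Ficoll-only gap by native PAGE.

7. Before naming a cause, repeat with dextran and with sucrose. A gap in dextran but not sucrose supports crowding, whereas one restricted to Ficoll or shared with sucrose suggests a solute effect. Run a non-reducing gel too, since Ficoll or trace oxidants in it might promote cross-linking through an added cysteine.

Keep both media for variants with a confirmed gap, bearing in mind that its importance inside cells is unproven. For those that match in both, use buffer for routine work and send them on to activity and secretion assays at 37 °C.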